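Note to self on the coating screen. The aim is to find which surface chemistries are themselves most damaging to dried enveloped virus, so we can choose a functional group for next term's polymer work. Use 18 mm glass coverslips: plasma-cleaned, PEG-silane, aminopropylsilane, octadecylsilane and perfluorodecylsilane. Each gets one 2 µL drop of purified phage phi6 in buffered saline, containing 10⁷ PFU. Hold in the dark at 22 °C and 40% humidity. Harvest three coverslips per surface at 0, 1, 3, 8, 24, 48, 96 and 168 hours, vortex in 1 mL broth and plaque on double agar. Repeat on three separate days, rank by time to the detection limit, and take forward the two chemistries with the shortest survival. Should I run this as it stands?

I want the ranking to reflect damage done by the functional group, so what else could drive it? Light, temperature and humidity are shared, and three separate days cover preparation differences. Phi6 is only a surrogate, but a reasonable one for a first screen. The amine might hold virus and mimic killing, although the zero-hour harvest and elution in broth offer some protection there.

Where does a virion actually end up as my drop dries? On plasma-cleaned glass the liquid spreads thinly and evaporates quickly. On the alkyl and fluorinated coatings it beads, dries more slowly and leaves a compact deposit. The envelope therefore spends different times in concentrating brine and finishes among different arrangements of salt crystals and other virions. Those differences can change survival without any chemical attack by the coating.

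Would it even touch the coating? Assuming ordinary saline at 9 mg/mL, 2 µL leaves 18 µg of salt, or about 0.008 mm³. Over an assumed 2 mm² footprint for a beaded drop, that averages 4 µm deep, against a virion about 85 nm across. The deposit will be uneven, but much of the virus could sit well clear of the groups I mean to compare.

That problem survives. Slow drying could harm the virus while a thick deposit could shelter it, so I can't predict the order. Replication would simply reproduce the confounding, and time to the detection limit would emphasise the best sheltered survivors. I risk choosing next term's chemistry for how it shapes a salty drop.

I'm confident this design can't isolate the chemistry, so I won't run it as it stands. I'll first pilot a version with the phage in minimal, low-salt buffer that it tolerates, confined to the same wetted area on every coating so that drying times match, and then run the full screen in that format.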